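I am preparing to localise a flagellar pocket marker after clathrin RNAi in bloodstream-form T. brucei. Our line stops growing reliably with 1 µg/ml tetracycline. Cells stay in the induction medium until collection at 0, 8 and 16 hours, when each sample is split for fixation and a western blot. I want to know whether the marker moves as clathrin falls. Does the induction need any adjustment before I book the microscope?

Keep your 1 µg/ml tetracycline and book the microscope. The amount of inducer becomes a concern when living cells are washed and expected to recover, because residual drug could sustain RNAi and hide a reversible arrest. For that purpose you would titrate doxycycline, starting near 300 pg/ml, to the lowest fully arresting concentration. Your cells remain induced until they are fixed or lysed, so nothing you measure depends on switching RNAi off.

Split a log-phase culture, grown with tetracycline-free serum and the usual selection drugs, into induced and uninduced flasks. Seed them thinly enough that the control will not overgrow by 16 hours. At each collection, count both cultures, fix one portion and lyse equal cell numbers for the blot. Confirm clathrin depletion against a loading control, and image all samples with identical settings.

Repeat with independent inductions, and give particular attention to the earlier time point, since badly distorted cells can mislocalise proteins for secondary reasons. Searching for a minimum dose would add work without helping to answer your question.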